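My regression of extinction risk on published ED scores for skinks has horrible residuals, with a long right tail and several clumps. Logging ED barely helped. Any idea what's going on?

The likeliest problem is the response. If extinction risk is Red List category coded 0 to 4, you are fitting a straight line to five ordered values, with most skinks in Least Concern. That produces one clump per category and a long right tail of threatened species, and logging ED can't fix either. Converting categories to extinction probabilities leaves the same clumps and worsens the tail.

To check, plot residuals against fitted values and colour by category. Parallel stripes, one per category, confirm it. Then fit an ordinal model with ordinal::clm or MASS::polr, keeping log ED as the predictor. Merge sparse categories, and make sure Data Deficient and Not Evaluated species are excluded and haven't been given numeric codes.

If the clumps follow genus or region instead, suspect shared ancestry or a missing predictor such as range size or island endemism. Relatives resemble each other in both ED and risk, so your final model should account for phylogeny anyway. I'd use a cumulative model in brms with a phylogenetic random effect. A simpler fallback is threatened versus not threatened in phylolm::phyloglm, or genus as a random effect in clmm if you have no tree. Range size feeds directly into criterion B listings, so if you add it, rerun without species listed on that basis.

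The third possibility is the ED table itself. Species without DNA are often placed by taxonomy or given imputed scores, leaving congeners with nearly identical values. Look for runs of tied scores and refit using only species with molecular data. Check too that the column is ED, since EDGE already contains extinction risk and would make the regression circular.

Judge the new model with posterior predictive checks, or DHARMa for an ordinary binary fit, because raw residuals from categorical data won't look normal even when the model is right. A weak ED effect would be unsurprising, as distinctiveness often predicts threat poorly.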